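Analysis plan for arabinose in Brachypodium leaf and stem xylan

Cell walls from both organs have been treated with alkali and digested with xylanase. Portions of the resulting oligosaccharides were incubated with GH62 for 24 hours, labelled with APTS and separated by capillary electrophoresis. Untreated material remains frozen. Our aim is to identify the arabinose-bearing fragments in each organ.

Ordinarily, only GH62-sensitive peaks would be scored as arabinosylated. This can undercount them, because arabinose or glucuronic acid on the neighbouring xylose can block even excess GH62, while GH51 still cleaves.

We will therefore compare separate GH62 and GH51 digests with untreated material. Peaks sensitive to both will be provisionally scored as isolated arabinose, those sensitive only to GH51 as crowded, and the remainder as possibly capped or arabinose-free. NMR will establish positions. Because published findings vary, we will first verify activity and selectivity using standards with isolated and adjacent arabinoses.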